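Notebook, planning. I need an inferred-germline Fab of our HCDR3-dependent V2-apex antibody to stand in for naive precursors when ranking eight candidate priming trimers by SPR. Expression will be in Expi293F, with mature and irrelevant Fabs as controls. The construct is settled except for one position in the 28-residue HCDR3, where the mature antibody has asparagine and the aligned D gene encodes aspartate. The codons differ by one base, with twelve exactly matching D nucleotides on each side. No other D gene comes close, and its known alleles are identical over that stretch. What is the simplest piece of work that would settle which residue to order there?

The position deserves a moment, because V2-apex antibodies often use acidic HCDR3 residues to engage a basic patch on the trimer, and one charge could shift my ranking. What I need to know is whether the asparagine was present when the naive cell rearranged or arrived afterwards.

Could it be junctional? Much of a 28-residue loop may come from untemplated additions, and a mismatch near the end of a D alignment would be ambiguous. This one has twelve exact matches on each side, though. For it to lie in a junction, one whole flank would have to reproduce the D sequence by accident, roughly one chance in seventeen million for random bases. It sits inside the templated segment. Nor can I reasonably blame the gene assignment, with 24 of 25 bases matching and no rival close.

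That leaves an undocumented allele in the donor. I cannot strictly exclude one, but all known alleles agree across this stretch, so I would be proposing a new variant at precisely this base. The alternative is that aspartate became asparagine through a G-to-A transition, an entirely ordinary product of somatic hypermutation in an affinity-matured antibody. That explanation is far more probable, and it is the same reasoning by which I reverted the other templated positions.

Would more work change my order? Genotyping the donor or sequencing early lineage members needs samples and time, and would almost certainly return the base I already have. Expressing both Fabs sounds easier, but SPR could only tell me whether the residue affects binding, leaving its ancestry untouched. Better binding with asparagine would be just what maturation might produce, and choosing it for that reason would flatter the trimers I am trying to test.

The alignment I already have settles this as firmly as a germline inference needs, and I am very confident in it. I will order aspartate at that position and get on with the eight trimers.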